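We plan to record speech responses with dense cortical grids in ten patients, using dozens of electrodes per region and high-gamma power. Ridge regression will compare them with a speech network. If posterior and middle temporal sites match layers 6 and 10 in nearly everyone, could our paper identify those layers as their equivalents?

Everyone would be scored the same way, and unanimity cannot reveal what a shared procedure contributes. In vesicle fusion assays, for instance, a repeatable signal can change greatly when the dyes switch populations, possibly through dye transfer without fusion.

Your untested choice is regression, which can ignore features the brain lacks. Representational similarity analysis counts them, and in auditory fMRI it often selects different layers, even though both methods replicate well. I suspect your layer numbers would look too definite, though grids need their own check.

Run both metrics on the same recordings. Compare their agreement with each one's agreement between halves of your patients. Name 6 and 10 only if both select them. Otherwise, show both sets of assignments and claim what they share, which may be just which region matches deeper layers.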